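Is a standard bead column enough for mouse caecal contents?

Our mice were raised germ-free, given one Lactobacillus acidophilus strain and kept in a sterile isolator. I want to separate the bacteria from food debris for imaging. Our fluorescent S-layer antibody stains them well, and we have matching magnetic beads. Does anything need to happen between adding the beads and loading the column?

Best answer: Magnetic eluates contain labelled cells plus anything stuck to them. In a mixed gut community, that can include other species, which a brief trypsin treatment before the column can dislodge. Your mice carry just one strain, so the usual wash is all you need.

After bead binding, wash and resuspend in separation buffer. Apply the sample to a conditioned column on the magnet, rinse three times, then remove the magnet and collect in 500 µL. Check the flow-through for lost fluorescent cells and the eluate for remaining debris.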